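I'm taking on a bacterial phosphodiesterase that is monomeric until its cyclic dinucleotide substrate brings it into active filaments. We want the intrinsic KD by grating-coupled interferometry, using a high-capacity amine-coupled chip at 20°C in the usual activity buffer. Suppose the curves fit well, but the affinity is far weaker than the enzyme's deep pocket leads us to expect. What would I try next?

The sensor reports mass leaving, whatever the reason, and I'd be calling all of it dissociation. An indiscriminate signal exaggerates whichever contributor gets sole credit. I'm reminded of X-ray estimates of metal bound to peptide aggregates, which can be much too high, probably because salt within the aggregates is counted too.

My uncounted contributor could be hydrolysis. If neighbours on the chip can form short filaments, departing products would inflate the off-rate, and I'd dismiss a tight binder as mediocre.

For this enzyme that's only a suspicion. It comes from one ring nuclease, whose binding looks about fiftyfold weaker on dense surface plasmon resonance chips, with no evident tightening from assembly. To test it, I'll make six surfaces, halving the protein each time, and run the substrate beside a non-hydrolysable analogue verified by HPLC. If only the substrate's KD falls, I'll keep diluting to a plateau and compare that with the analogue. If both shift, I'll look into avidity or mass transport. If the signal fades before a plateau, I'll report an upper bound on KD.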